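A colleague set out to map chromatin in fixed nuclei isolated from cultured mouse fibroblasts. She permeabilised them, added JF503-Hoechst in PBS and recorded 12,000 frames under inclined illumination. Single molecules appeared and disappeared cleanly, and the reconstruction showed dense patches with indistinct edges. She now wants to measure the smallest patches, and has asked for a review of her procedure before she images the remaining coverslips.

The usual choice for a transiently binding probe is plain PBS, and its flaw is that it may leave the dye needlessly dim. She is right that no switching buffer is required. However, rhodamine–Hoechst probes are brighter in Tris with cysteamine (MEA), and their binding times are much the same, so concern about thiol-induced blinking is no reason to avoid it. For JF503-Hoechst, the benefit can amount to twice the signal, or about a third less localisation error.

That expectation rests on fixed E. coli. I recommend that she test it on her nuclei as follows.

1. She should keep her permeabilisation if the probe enters well. The bacterial treatment, 0.5% Triton X-100 for 45–60 minutes followed by washing, may need adapting for nuclei.
2. On the day, she should prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl, setting pH 8.0 after adding MEA. An oxygen scavenger is unnecessary.
3. She should start at 400 pM probe and approach 800 pM only while spots stay apart. DNA-rich nuclei may need less.
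4. She should record 10,000–15,000 HILO frames at 1–5 kW/cm², with exposures of 20–30 ms.
5. She should image the same nuclei in each buffer without altering the settings, washing at least three times at the exchange. Photons per frame and nearest-neighbour (NeNA) precision must be compared before merging.
6. She should look for shortened events, which could indicate induced blinking, and confirm a steady localisation rate. She can then merge consecutive localisations and measure the patches.

If the nuclei are brighter and their events and shapes are unchanged, she should use the new buffer for every remaining coverslip. Her report should attribute any improvement to the complete recipe, since only a matched MEA-free control could isolate the thiol's contribution.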